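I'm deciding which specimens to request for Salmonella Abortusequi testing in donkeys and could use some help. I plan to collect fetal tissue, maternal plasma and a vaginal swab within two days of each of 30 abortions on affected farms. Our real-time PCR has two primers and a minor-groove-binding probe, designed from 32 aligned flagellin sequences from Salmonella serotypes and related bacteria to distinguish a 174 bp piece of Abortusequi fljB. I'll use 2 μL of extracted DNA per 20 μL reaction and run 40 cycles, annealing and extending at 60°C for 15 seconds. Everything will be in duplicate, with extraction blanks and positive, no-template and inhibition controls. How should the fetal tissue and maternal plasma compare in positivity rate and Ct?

Ct tracks how much target enters the reaction, falling about 3.3 cycles for each tenfold increase. Abortusequi multiplies heavily in the placenta and fetus, whereas maternal bacteraemia is sparse and transient, and preparing plasma removes many cell-associated bacteria.

Could cross-reaction distort the comparison? Another organism would have to be present in these animals and match both primers and a mismatch-sensitive probe chosen against related flagellins. Unrelated abortion pathogens are very unlikely to do that, and an occasional Salmonella with a similar fljB would not reverse the difference between specimens across 30 abortions.

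Expect fetal tissue to be positive much more often, and at clearly lower Ct. As a rough guide, infected fetuses may cross in the teens to twenties, while plasma will often be negative or cross in the thirties, sometimes in only one duplicate. Request fetal liver, spleen or lung first, with the vaginal swab as the best alternative when no fetus is available. A negative plasma result should not rule out infection.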